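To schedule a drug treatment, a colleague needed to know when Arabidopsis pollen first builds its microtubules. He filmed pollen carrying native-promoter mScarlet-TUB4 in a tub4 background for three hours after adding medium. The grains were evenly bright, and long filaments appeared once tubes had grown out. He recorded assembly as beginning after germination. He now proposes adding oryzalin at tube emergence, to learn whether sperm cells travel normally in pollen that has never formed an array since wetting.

Evenly bright grains followed by filamentous tubes are just what mScarlet-TUB4 tends to show, even when the grains contain microtubules. Tagged tubulins label Arabidopsis grains poorly despite native promoters and mutant backgrounds. Assembly normally starts within about two minutes of hydration, so his treatment would arrive long after the event he means to prevent.

He should retime it with LAT52::mCherry-MBD, an N-terminally tagged MAP4 microtubule-binding domain, in wild-type plants. EB1 fusions would not solve the problem. He needs a homozygous, moderately expressing line with filaments at both stages and normal germination, tube growth and fertility. Filming should begin on dry grains in a humid dish, before he adds medium containing 0.5% agarose.

Oryzalin will probably have to be present from first wetting. Since 1.5 μM takes about 15 minutes to clear existing filaments, he should also watch for transient assembly.

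These markers have a mixed record across labs, so he should check wild-type grains and tubes by anti-β-tubulin staining and reject any reporter line with extra bundling.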